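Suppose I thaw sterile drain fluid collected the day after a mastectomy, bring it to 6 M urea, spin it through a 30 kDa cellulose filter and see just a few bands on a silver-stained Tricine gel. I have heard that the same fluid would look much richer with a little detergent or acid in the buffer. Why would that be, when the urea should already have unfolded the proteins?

You heard correctly. In acute wound fluid, urea by itself yields fewer bands and fewer LC-MS/MS identifications than urea containing 0.05% RapiGest or 0.1% trifluoroacetic acid. The reason is unsettled. The additives may release peptides that dissolve poorly or cling to proteins held back by the filter, and some of the extras could be cut from proteins during preparation. You can act without knowing which. Before describing your fluid as low in peptides, thaw another aliquot, incubate it for 30 minutes in 6 M urea with 0.05% RapiGest, and filter that.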